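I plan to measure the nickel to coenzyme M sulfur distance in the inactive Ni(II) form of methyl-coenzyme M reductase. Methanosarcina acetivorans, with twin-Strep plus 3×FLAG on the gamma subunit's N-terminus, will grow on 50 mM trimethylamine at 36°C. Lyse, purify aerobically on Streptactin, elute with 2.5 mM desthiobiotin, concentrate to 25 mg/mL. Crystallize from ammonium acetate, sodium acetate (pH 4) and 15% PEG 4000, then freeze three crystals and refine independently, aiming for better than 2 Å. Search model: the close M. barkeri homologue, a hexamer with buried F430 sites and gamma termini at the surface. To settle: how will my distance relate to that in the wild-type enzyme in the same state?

Let's follow the nickel and its sulfur from cell to map. Growth on trimethylamine still runs through this enzyme, so we start with native F430, coenzyme M and coenzyme B. Could the tag disturb their assembly? The gamma subunit helps bind F430, but its N-terminus is at the surface, where a flexible tag can trail into solvent. To shift a coordination bond by even 0.1 Å, it would have to distort a tightly packed interior. Altered crystal contacts are much likelier.

Next we lyse in air, which loses active Ni(I), but we want Ni(II) anyway. Could coenzyme M escape during washing, concentration or crystallization at pH 4? It is enclosed at the bottom of a channel plugged by coenzyme B, so substantial loss is unlikely, and neither desthiobiotin nor acetate is a convincing replacement. Some sites could hold heterodisulfide, which presents a sulfonate oxygen to nickel. That is a different Ni(II) state, also available to untagged enzyme, and we can check for it with omit maps and sulfur occupancy.

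Finally, we freeze, irradiate and refine. Ni(II) F430 is hard to reduce, so modest doses should preserve it. Below 2 Å, nickel and sulfur give strong peaks, and we can leave their separation unrestrained so that the search model does not dictate it.

We should therefore get the same distance as in wild-type enzyme in the same coenzyme M-bound state, about 2.4 Å, within an uncertainty of roughly 0.1 Å.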